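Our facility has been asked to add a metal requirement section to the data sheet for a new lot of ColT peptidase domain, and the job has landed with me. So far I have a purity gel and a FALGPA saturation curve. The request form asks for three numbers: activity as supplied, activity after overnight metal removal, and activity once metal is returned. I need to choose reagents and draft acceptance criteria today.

My third number depends on the chelator. Phenanthroline would permanently cost about half the activity, even with both metals returned, making a good lot look bad. I'll use 10 mM EDTA overnight, desalt into Tricine buffer, and supply 10 µM ZnCl₂ together with 10 mM CaCl₂, since neither does much alone. An equally supplemented mock will be my reference. My criteria must allow substantial leftover activity and a rescue of only around fourfold. Reports from other labs are mixed, so I'll verify both chelators on this lot before fixing limits.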